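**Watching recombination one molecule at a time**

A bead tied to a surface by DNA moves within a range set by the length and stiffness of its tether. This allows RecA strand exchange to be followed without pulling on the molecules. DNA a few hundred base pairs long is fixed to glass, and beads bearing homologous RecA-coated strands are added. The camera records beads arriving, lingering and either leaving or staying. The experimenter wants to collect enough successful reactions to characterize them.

Success depends heavily on how the target is built. A fully paired duplex is the natural choice because it works in bulk, yet here it almost never exchanges at pH 7.5.

Instead, make the 5′-anchored strand complementary to the whole invading strand, and cover only its middle with a shorter outgoing strand. Leave 35–40 nucleotides unpaired at each end. Gel-purify the annealed hybrid, because uncovered anchor strands can catch beads without exchange. Between one and two encounters in ten should then survive washing, counting as an encounter any visit that outlasts free diffusion. Background without RecA should be near one in a hundred. Accept a tether as product only if it moves like a full-duplex standard.

The tails may let the reaction begin by RecA-assisted annealing. To study initiation within intact duplex, therefore, keep blunt ends, lower the pH to 6.5 to favor RecA nucleation, and collect about three times as many encounters.

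This guidance rests on limited experience with E. coli RecA and targets of roughly 230–430 nucleotides, so check yields in a pilot.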